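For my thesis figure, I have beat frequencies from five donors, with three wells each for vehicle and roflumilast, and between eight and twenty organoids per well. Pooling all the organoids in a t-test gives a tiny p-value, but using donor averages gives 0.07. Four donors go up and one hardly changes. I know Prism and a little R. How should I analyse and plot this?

Use the donors as your replicates (n = 5). Organoids from one donor aren't independent, so the pooled p-value is misleading.

Average the organoids within each well, then the three wells, and run a two-tailed paired t-test in Prism. Check that your 0.07 came from a paired test. If it did, report it with the mean difference in Hz and its 95% confidence interval, saying that frequency rose in four of five donors but the estimate is uncertain. Keep the non-responder in.

In R, lmerTest can fit frequency ~ treatment + (1|donor) + (1|donor:treatment) + (1|well), with unique well IDs, but expect a similar answer.

Draw a SuperPlot, with faint organoid points coloured by donor and large donor means on top, joined by lines from vehicle to roflumilast.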